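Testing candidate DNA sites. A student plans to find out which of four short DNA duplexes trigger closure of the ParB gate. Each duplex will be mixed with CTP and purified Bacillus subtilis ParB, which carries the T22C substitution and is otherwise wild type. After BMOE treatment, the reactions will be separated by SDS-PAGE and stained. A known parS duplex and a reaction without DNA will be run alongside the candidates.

Gate cross-linking misleads when it is used to measure chromosome loading in chilled B. subtilis cells, where normal ParB yields almost no dimer despite being enriched at parS. This experiment, however, uses purified protein and asks about closure itself. Under these conditions, cross-linking is strong with CTP and parS DNA, so the ordinary readout is appropriate. For each lane, divide the dimer band by total ParB signal and compare it with the two controls. Score a duplex as a trigger if it raises that fraction clearly above the reaction without DNA.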